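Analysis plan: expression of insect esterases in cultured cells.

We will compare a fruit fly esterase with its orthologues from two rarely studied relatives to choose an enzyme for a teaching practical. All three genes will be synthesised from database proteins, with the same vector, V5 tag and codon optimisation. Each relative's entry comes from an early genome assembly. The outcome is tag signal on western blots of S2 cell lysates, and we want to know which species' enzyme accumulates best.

Confirm every protein against independent sequence, residue by residue, before ordering genes or ranking species. Synthesis reproduces database mistakes, and checking an insert against its design cannot expose them. The precedent is RefSeq rhesus lymphocryptovirus gH, where a probable assembly error near residue 614 leaves the reading frame open but removes a cysteine and severely impairs expression. That is evidence from one gene, so it justifies checking our entries without presuming them wrong.

1. We will trace each entry to its original submission. A curated record and the submission it copies will count as one source.
2. We will obtain a separately determined sequence, from the same strain where possible. Failing that, we will amplify and sequence the gene from the insect's DNA. This step has first call on the budget, since the later decisions depend on it.
3. Both translations will be aligned with several related esterases, and every disagreement will be inspected. No identity threshold will count as a pass, because five wrong residues in 500 still give 99% identity.
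4. We will flag missing conserved cysteines, new prolines and clusters of mismatches beside gaps. At each flag, we will examine the native DNA for insertions or deletions that shift and then restore the frame.
5. We will adopt the version supported by both independent reads and conservation.
6. Where versions differ, both will be expressed beside the fruit fly enzyme with the same vector and tag. We will load equal total protein with a dilution series and normalise unsaturated bands to a total protein stain.

If replacing only a disputed segment restores the signal, we will attribute the deficit to that segment. We will not compensate for it by loading more. If the sequences agree, or replacement does not help, we will examine transfection and solubility before reporting a biological difference. Validated orthologues may still express unequally.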